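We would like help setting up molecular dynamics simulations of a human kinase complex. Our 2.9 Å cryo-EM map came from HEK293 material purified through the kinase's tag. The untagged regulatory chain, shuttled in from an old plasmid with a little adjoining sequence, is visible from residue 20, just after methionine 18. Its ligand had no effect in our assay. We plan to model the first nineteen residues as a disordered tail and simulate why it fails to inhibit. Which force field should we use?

First establish that your sample had that tail. Leftover upstream bases may shift initiation to methionine 18, giving a well-assembled, unregulated complex, and maps cannot distinguish missing residues from mobile ones. Reclone without those bases, keeping residue two, and build a control starting at 18. Compare original, recloned and control complexes by ligand titration and on a gel resolving 2 kDa. This mechanism is not firmly established, so check ambiguous bands by mass spectrometry. If your original matches the control, collect a new map from intact protein before simulating anything.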